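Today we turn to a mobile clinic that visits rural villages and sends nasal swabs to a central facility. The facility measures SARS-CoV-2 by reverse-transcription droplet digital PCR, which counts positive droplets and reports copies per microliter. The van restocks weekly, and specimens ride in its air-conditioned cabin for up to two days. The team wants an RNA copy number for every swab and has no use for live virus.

Digital PCR can only count molecules that reach it. You might plan to treat the specimens with proteinase K when the van returns, but by then the RNases in nasal mucus have had two days to work. You would also be opening infectious tubes to do it.

So remember the order: the enzyme goes in first, and the swab goes in second. Will a dilute protease really last without buffer? Yes, it stays active in water for a couple of weeks at room temperature. Resist enriching the recipe, since a mixture of Tris, EDTA, Tween and DTT can shorten its life, and Hanks-based medium protects RNA poorly.

Stock the van with tubes holding 980 µL of nuclease-free water plus 20 µL of 20 mg/mL proteinase K, and replace them after two weeks. The nurse puts the swab right in and closes the cap. Within three days, you warm that capped tube to 37°C for 30 minutes, then to 75°C for 30 more. Consider it infectious until you have demonstrated inactivation for that tube and heater. Then purify the RNA for the greatest sensitivity. Skipping extraction would require showing that no protease activity remains and that droplets form properly. These specimens cannot serve for culture or antigen testing.

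Now, the evidence here is modest. It does not cover hot or longer journeys, or tell us how much sensitivity early addition buys. Establish your own limits. Incubate BSA for one hour with serial dilutions of old and new enzyme, and look for loss of the 66 kDa band on a gel. Then put intact virus into old and new tubes at two concentrations, one barely detectable, both with and without pooled nasal fluid. That fluid matters, because clean virus can conceal the problem. Extract after zero, one and three days at the van's worst temperature, and divide the copies in a commercial stabilizer reference by your copies to get fold loss. Finally, validate on paired patient swabs before releasing any numbers.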